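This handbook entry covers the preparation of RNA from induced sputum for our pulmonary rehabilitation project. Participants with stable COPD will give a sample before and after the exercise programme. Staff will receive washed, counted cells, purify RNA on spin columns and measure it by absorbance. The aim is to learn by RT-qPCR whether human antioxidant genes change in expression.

Do not use a kit protocol unmodified. Sputum RNA prepared that way contains bacterial DNA even after a genomic DNA removal column, and the absorbance reading includes it.

1. **Make aliquots of one million cells.** Clearance is dependable at this load. Check for residual DNA before adopting a larger one.
2. **Add RNeasy Plus Mini lysis buffer at the recommended volume.** The choice of kit matters. TRIzol, Direct-zol and NucleoSpin TriPep still require several DNase treatments after beads.
3. **Vortex for a full 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.** This is the critical step. Combined with this kit, it leaves no bacterial DNA detectable by endpoint PCR. Do not use 3 mm glass beads, which give incomplete clearance.
4. **Centrifuge at 12,000 × g for 1 minute.** This settles the beads and debris so that they stay off the column.
5. **Pass the supernatant through the gDNA eliminator and purify the flow-through.** Leave out DNase. Clearing a standard preparation by digestion takes as many as six rounds and can remove a third to a half of its nucleic acid. It also gives higher Ct values than this procedure, most noticeably for long amplicons.
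6. **Screen the PCR polymerase without template.** Some commercial enzymes contain bacterial DNA and would make clean samples look contaminated.
7. **Test RNA that has not been reverse transcribed with universal bacterial primers.** Human primers cannot detect this contaminant. Run an extraction blank, which should be negative, and an RNA aliquot spiked with bacterial DNA, which should be positive.
8. **Record the concentration as total RNA.** Bacterial RNA is not selectively removed, so the figure can exceed the amount of human RNA.

Repeat any test whose controls fail, after correcting the fault. When the controls pass, treat samples that still show a band with DNase, and release all band-free samples for RT-qPCR.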